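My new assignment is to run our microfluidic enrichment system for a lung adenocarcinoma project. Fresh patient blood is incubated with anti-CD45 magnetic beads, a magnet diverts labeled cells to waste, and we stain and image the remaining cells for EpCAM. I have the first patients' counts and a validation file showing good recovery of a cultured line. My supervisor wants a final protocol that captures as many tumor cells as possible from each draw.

These counts come from whatever the magnet leaves behind. Some patient tumor cells carry CD45, possibly from leukocyte vesicles, so the beads may remove them. Our CD45-negative cultured line would never reveal that.

I will bypass depletion, lyse red cells and image the rest. I will stain for EpCAM, DNA, viability and CD45, with CD3, CD14, CD16, CD19, CD20 and CD56 together in a separate lineage channel, minus any tumor-expressed marker.

Among live, nucleated, EpCAM-positive single cells, I will count lineage-negative ones whether or not they show CD45. Lineage-positive candidates need separate image review and ideally copy-number profiling, since tumor cells can carry CD3, CD14 or CD16 too. Switching to lineage beads would risk losing those.

My total is lineage-negative cells plus verified lineage-positive cells, divided by blood volume, with each subset also reported. Matched volumes of healthy blood and fluorescence-minus-one controls will establish background and thresholds.

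I do not know our device's actual loss, so I will also deplete a parallel aliquot and examine its waste.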